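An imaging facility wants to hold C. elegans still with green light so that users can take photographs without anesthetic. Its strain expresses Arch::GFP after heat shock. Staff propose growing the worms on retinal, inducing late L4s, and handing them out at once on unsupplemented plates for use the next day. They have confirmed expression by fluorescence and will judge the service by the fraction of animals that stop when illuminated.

**Question 1. What should users expect from the proposed schedule?**

They should expect essentially no paralysis, however bright the worms are. Free retinal appears to become insufficient within about 6 hours of withdrawal, and induced Arch needs about 12 hours to work fully. Feeding therefore ends too soon to supply the accumulated protein.

**Question 2. How can the facility provide responsive worms on unsupplemented plates?**

After heat shock at 37°C for 30 minutes, staff should keep the worms on bacteria containing 500 µM all-trans-retinal for 24 hours, at 20°C in the dark. They can then transfer them for use within a day. Retinal bound to Arch remains useful much longer than the free supply.

**Question 3. How could staff save a batch induced yesterday without retinal, and confirm the explanation?**

They should feed it retinal for at least 3 hours, which lets existing Arch load, and illuminate it again. Restored stopping implicates the cofactor. Since these times come from sparse behavioral evidence, staff should also compare their schedule with always-fed and never-fed worms.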